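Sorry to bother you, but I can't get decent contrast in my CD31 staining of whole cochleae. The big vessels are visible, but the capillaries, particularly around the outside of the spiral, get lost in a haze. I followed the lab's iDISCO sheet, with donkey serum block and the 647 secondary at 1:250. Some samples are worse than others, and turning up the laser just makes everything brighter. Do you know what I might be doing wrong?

My first suspect is background from the tissue itself. The outside of the spiral holds the stria vascularis, which is rich in blood and, in pigmented animals, melanin. Both can obscure capillaries, and more laser simply boosts signal and background together. Perfuse with PBS until the outflow is clear, limit fixation to overnight in 4% PFA at 4°C, and bleach before staining in fresh 5% hydrogen peroxide in methanol overnight at 4°C. Dark ears may need longer.

Also check whether your worst samples sat longest in DBE. After one to two weeks in it, the stria can develop its own fluorescence in the 647 channel, at least in pigmented mice, so clear only what you can image within a week. If samples must wait, dehydrate in ethanol and clear directly in ethyl cinnamate, where background stays stable for several weeks. It leaves more pigment, so try one ear first.

Next is excess or nonspecific secondary. Try a highly cross-adsorbed one at 1:500 and 1:1000, spin it for ten minutes before use, and wash for two days with frequent changes. If you are using a mouse or rat primary on mouse tissue, the secondary may be binding native IgG, which is plentiful around these vessels. Goat anti-CD31 is a good alternative with your donkey block.

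Another possibility is weak capillary staining or poor clearing. Decalcify in 10% EDTA until the bone is soft, usually three to five days for an adult mouse, open the round and oval windows and nick the apex. Allow about a week for the primary. If the cleared ear looks milky, go back through fresh, dry methanol, DCM and DBE.

To tell these apart in one run, process an ear with no antibodies, one with secondary only and one fully stained, then image them identically, both fresh and after your usual wait in DBE. Haze in the unstained ear implicates the tissue or clearing, or storage if it only appears later, while extra haze in the second implicates the secondary. If both are dark, work on the primary, starting with a methanol-treated section to check that it tolerates the protocol.

Before restaining anything, try a thinner light sheet focused on the lateral wall, if that is how you image. If capillaries remain faint, podocalyxin is a good alternative marker, or use confocal imaging of a dissected lateral wall.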